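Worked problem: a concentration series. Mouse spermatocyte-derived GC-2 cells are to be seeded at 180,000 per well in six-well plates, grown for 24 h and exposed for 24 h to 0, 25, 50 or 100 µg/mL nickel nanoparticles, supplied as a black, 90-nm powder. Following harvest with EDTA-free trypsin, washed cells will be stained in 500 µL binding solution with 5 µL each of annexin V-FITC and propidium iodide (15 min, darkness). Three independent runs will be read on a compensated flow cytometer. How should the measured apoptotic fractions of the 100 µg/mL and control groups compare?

Nickel nanoparticles settle onto cultured cells, are taken up and release nickel ions, promoting oxidative stress and mitochondrial injury. A day at 100 µg/mL is a substantial exposure and should send some cells into apoptosis. These expose phosphatidylserine and bind annexin V, later admitting propidium iodide as their membranes fail. Harvesting without EDTA protects the calcium-dependent annexin binding, and both groups receive the same handling.

Could black particles carried through the harvest imitate this result? They would have to make healthy cells fluoresce brightly enough to cross the annexin gate. Metallic nickel is not appreciably fluorescent, and any absorption of light or adsorption of reagent would tend to dim the signal. Washing removes much of the loose material, and free particles and small aggregates mostly fall outside the cell gate. Particles within or attached to cells will raise side scatter, so that gate should include the more granular cells, but scatter is not annexin staining. Apoptotic cells are also typically at least roughly ten times brighter than viable ones, so modest optical changes will reclassify few events. Carryover is therefore unlikely to create or conceal the difference.

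The measured apoptotic fraction, counting early and late annexin-positive cells together, should be clearly higher at 100 µg/mL than in the control, reflecting a real increase in cell death, with the lower doses probably falling in between.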